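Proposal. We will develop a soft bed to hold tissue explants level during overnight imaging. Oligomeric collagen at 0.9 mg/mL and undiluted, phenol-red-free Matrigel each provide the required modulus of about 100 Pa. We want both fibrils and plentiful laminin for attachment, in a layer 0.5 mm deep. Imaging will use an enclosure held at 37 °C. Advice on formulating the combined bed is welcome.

Review. Many readers will worry about Matrigel loosening on a cool stage, but the heated enclosure answers that. I would look instead at the attempt to get one support from two materials that are each only just stiff enough. If such materials are stirred together, each network is spread through a larger volume, and its rigidity drops by more than the dilution factor. Nothing guarantees that its partner will make up the shortfall.

The obvious recipe for plentiful laminin, half Matrigel or more, would leave only 0.45 mg/mL collagen or less, in Matrigel that is itself diluted. The bed would miss its specification, and recordings could be lost to explants tilting or settling.

The working expectation for these stocks is that stiffness persists at about 25% Matrigel and is lower than in either pure gel at 50–75%. Thinning and loss of fibril connections probably exceed any strengthening from pore filling. The evidence is modest, and the boundary may vary with collagen source and Matrigel lot.

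I suggest specifying one volume of Matrigel to three of collagen as the first candidate. If attachment requires more laminin, use a concentrated collagen stock to keep the final level at 0.9 mg/mL, allowing that this may give a firmer bed. Accept either recipe only after triplicate rheometry at 1 Hz and 1% strain, following 30 minutes of polymerisation at 37 °C.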